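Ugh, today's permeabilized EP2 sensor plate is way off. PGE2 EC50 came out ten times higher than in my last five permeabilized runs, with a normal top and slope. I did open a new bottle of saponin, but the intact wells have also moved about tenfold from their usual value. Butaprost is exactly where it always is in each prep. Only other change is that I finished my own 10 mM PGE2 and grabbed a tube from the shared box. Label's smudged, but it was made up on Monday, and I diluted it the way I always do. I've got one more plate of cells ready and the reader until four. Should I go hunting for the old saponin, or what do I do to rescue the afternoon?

Leave the old saponin where it is. My bet is that the shared PGE2 is 1 mM rather than 10 mM. The intact wells shifted without seeing saponin, and normal butaprost responses say the cells, sensor and permeabilization are fine. A tenfold shift with the same top and slope fits a tenfold weaker stock. A dilution slip comes second, while losing 90% since Monday is unlikely in frozen DMSO or ethanol.

Ask whoever made the tube, or check their notebook, but give that ten minutes at most. If they confirm 1 mM, correct the concentrations and refit, and today's first plate is usable. You can then run the second as planned with adjusted dilutions, matching the vehicle because you'll be adding more stock.

If nobody knows, make fresh PGE2 or borrow a clearly labelled aliquot that has worked recently. For 10 mM, dissolve 1 mg in 284 µL of your usual solvent. Run your planned experiment with that and the new saponin, keeping butaprost as the reference, and fit in a freshly diluted curve from the shared tube. Duplicates in just one prep will do. If the trusted stock is back to normal and the shared tube is still shifted, it's the tube. If both are normal, it was the earlier dilution series.

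If there's no other PGE2 to be had before four, run the plate with the shared tube anyway, making a fresh series that extends one log higher so you cover the curve at either concentration. Freeze an aliquot to compare with a proper stock later. Your maximal responses and comparisons within the plate will still be useful, but keep the absolute PGE2 EC50s out of your pooled data until the concentration is independently confirmed.

Before the tube goes back in the box, flag it so that nobody else loses a plate to it.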